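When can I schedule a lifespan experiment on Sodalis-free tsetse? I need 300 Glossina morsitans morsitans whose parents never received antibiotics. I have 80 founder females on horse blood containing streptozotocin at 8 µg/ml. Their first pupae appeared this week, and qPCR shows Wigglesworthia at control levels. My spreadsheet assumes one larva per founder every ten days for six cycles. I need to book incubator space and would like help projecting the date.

Hold the booking, because your spreadsheet allows 480 pupae where the ceiling is about 80. Doses of 2.5–20 µg/ml leave females with atrophied ovaries and no further larvae after the first cycle. Their Wigglesworthia is unaffected, so your qPCR cannot support the forecast.

Save the existing pupae and start replacement founders on 0.5 µg/ml, which permits repeated births and still produces cleared young. Dose every meal from emergence, about 48 hours apart, and mate on day three or four. Measure larvae per surviving female against untreated flies for at least two cycles, as the supporting evidence is limited to one colony.

Screen each cycle's offspring by Sodalis qPCR and microaerophilic culture, and confirm that Wigglesworthia and Wolbachia persist. Intercross cleared cohorts without drug and verify their progeny, which will be your experimental flies.

Estimate adults per cycle as surviving cleared daughters × larvae per daughter × emergence fraction. Book for when the cumulative total reaches 300 plus those sacrificed for screening, allowing about a month of pupal development in each generation.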